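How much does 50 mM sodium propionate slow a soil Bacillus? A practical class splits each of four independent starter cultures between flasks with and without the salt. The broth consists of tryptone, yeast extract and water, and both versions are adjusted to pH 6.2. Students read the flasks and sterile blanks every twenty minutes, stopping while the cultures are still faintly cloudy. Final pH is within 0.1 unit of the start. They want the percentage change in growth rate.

A hasty result based on the last pair of readings would confuse a difference in density with a difference in rate. Exponentially growing cultures draw further apart with time, so the rate has to come from the usual comparison of slopes.

First consider what those slopes represent. In strongly buffered broth, slowing can reflect the acid and buffer acting together, even when buffer alone does no harm. Separating them requires cultures at several buffer strengths and with none. This broth, however, has no added buffer, and its pH held steady. The standard calculation therefore applies without further treatments.

During exponential growth, biomass X obeys dX/dt = μX, giving X = X₀ exp(μt). At low density, the instrument reads D = D_blank + kX, where k is a constant. Subtracting the blank and taking logarithms gives

ln(D − D_blank) = ln(kX₀) + μt.

Inoculum size affects only the intercept, and the slope is the growth rate μ. This leads to five steps.

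1. Subtract the appropriate sterile blank from every reading.

2. Plot the natural logarithm of the remainder against time. Keep the straight portion, leaving out any lag and any readings indistinguishable from the blank.

3. Fit a line for each flask to obtain μ. Its doubling time is ln 2/μ.

4. For each starter culture, calculate the percentage slowing as P = 100 × (1 − μ_propionate/μ_control).

5. Average the four values of P. With s as their standard deviation, the 95% confidence interval is the mean ± 3.18 × s/√4. The starter cultures are the replicates, since successive readings of one flask are not independent.

The class can report this as the effect of 50 mM sodium propionate on early growth rate in this broth at pH 6.2.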